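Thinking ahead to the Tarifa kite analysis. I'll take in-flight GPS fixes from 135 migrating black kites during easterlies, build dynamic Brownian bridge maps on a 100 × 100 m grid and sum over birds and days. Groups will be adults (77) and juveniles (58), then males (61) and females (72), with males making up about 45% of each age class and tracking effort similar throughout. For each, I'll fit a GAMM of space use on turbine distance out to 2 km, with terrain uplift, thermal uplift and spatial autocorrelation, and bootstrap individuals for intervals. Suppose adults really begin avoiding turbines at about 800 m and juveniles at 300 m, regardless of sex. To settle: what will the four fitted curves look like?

The adult and juvenile curves should separate, while the male and female curves should nearly coincide. Moving towards a turbine, adult space use will start falling at about 800 m. Juvenile use will stay roughly level until about 300 m and then drop. Both sex curves will lie between these, declining gently from about 800 m and more steeply inside 300 m. Smoothing will round off the bends.

Could using the same birds in both comparisons hide the age difference? That would require mixing within the age comparison, but each kite is either an adult or a juvenile, and those curves are fitted to separate sets of 77 and 58 birds. Regrouping them by sex afterwards changes neither fit.

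The sexes will look alike because sex has no effect in this scenario and both have the same age composition. With males making up about 45% of each age class, each sex is roughly 57% adults and 43% juveniles. Similar tracking effort carries those weights into the summed maps, so both get the same blend of early and late avoidance.

The uplift terms account for where soaring conditions draw the birds, and bootstrapping individuals gives intervals that reflect variation among kites. I expect the clearest age gap between 300 and 800 m, broadly overlapping intervals for the sexes, and all four curves to be roughly flat from 800 m to 2 km.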